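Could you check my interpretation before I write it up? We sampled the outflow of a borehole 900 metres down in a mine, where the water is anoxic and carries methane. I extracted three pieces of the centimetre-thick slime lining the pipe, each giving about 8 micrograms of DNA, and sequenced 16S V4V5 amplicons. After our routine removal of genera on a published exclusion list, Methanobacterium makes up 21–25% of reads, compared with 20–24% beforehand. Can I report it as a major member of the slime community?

Yes, you can. A result like this needs more defence when it comes from nearly sterile rock or water. There, stray DNA can supply much of the library, and methanogens, which sometimes appear in extraction blanks, slip past contaminant lists drawn mainly from bacterial surveys. Even matching chemistry cannot then replace sequenced controls that detect archaea.

Your material, however, is a thick biofilm yielding micrograms of DNA. Traces introduced during extraction could not plausibly account for a fifth of its reads, so I would proceed as usual.

1. Finish your normal quality checks, including chimera removal and a look at any routine run controls.
2. Tabulate the proportion for each piece, and state which primers, reference database and filter you used.
3. Write: "Methanobacterium was a major member of the pipe biofilm, comprising 21–25% of filtered reads."
4. Present the anoxia and methane as consistent with that finding, remembering that read shares are not cell counts.

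You do not need additional sequencing to support this statement.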